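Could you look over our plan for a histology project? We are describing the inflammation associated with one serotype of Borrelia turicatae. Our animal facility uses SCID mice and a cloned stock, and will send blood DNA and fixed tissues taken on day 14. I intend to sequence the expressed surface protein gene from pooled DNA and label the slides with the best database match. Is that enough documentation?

Your sequence will be a composite of all the spirochetes present at collection. Relapsing fever Borrelia switch surface protein genes spontaneously, so variants can build up even when no antibodies remove the founder. The best match may still name your starting serotype while the tissues have encountered several.

For the related B. hermsii, mixtures should be expected in most SCID cultures by day 10. That guidance has a narrow basis and your species may differ, but I would not assume purity on day 14.

First, type serial samples and move collection as early as the histology allows. Try starting at day 3, remembering that this suggestion comes from B. hermsii in immunocompetent mice. Second, keep each animal's DNA separate. Amplify the expression locus and compare undigested and fully digested products with those of the stock, looking for additional bands. Third, examine the traces for superimposed peaks and deep sequence doubtful products.

If the inflammation requires a late endpoint, keep it, but attribute the findings to the population you actually detect.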